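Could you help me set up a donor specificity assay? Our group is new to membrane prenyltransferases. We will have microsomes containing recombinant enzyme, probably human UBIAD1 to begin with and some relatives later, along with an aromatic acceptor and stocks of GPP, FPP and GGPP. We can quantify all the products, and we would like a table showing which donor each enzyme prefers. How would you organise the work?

Build it around a separate magnesium curve for every donor. Borrowing one standard buffer is tempting, since this enzyme family generally needs magnesium, but it can skew your table. For human UBIAD1 in insect-cell microsomes, the supplement cuts MK-4 formation from 100 nM GGPP yet enhances GPP and FPP use up to 30 mM.

First, make your buffer without MgCl₂, which is also where to start for GGPP in that system. Assay each enzyme and donor with 0, 0.1, 1, 10 and 30 mM added.

Next, follow up any change using NaCl at matching ionic strength, about three times the MgCl₂ concentration. A similar response means the effect isn't specific to magnesium.

Repeat the curves for every new preparation, and compare pH 7.0 with 8.5. Different labs see different things, and UBIAD1 purified from yeast benefits from magnesium at 10 µM GGPP and prefers the lower pH.

Finally, tabulate donors in one shared buffer and at their individual optima, listing the magnesium. For routine assays, omit it where product falls, include it where product rises, and use any tested level where the curve is flat.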